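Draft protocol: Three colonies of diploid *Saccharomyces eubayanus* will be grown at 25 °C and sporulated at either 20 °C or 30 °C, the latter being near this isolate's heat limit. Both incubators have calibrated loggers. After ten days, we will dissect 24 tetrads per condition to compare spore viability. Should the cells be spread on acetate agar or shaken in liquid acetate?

Comments: Unnoticed temperature drift is the usual concern, but the loggers cover that. Less obviously, one arm sits near a biological limit, and the draft treats two procedures as interchangeable there. Methods that agree in mild conditions can part company under stress. An unlucky choice could leave the warm arm with nothing to dissect, and you might report that meiosis stops below 30 °C.

In the related *S. uvarum*, how much heat sporulation withstands depends on the method. At 30 °C, about three quarters of cells can form asci on agar, against fewer than a tenth in liquid. The reason is unknown and the evidence covers very few strains, so favour agar but confirm it for your species.

1. Pellet each 5 mL YPD overnight culture and resuspend in 450 µL sterile water.
2. Spread 150 µL on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar.
3. Incubate for ten days at 30 °C beside a liquid pilot.
4. Count at least 200 cells twice, recording complete tetrads separately.
5. Unless liquid yields more tetrads, run both temperatures on plates.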